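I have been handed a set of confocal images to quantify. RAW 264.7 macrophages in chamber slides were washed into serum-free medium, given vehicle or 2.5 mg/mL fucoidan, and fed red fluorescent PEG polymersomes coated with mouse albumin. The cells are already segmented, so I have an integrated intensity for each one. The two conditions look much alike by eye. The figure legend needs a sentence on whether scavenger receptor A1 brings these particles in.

The brightness of each cell is the sum of all its uptake routes, and fucoidan can push that sum both ways. It blocks scavenger receptors, yet under these conditions it also raises uptake of protein-free polymersomes. Similar images could mean that the two effects cancelled, which would happen on a microscope just as on a cytometer.

I need new slides with bare and coated particles, each with vehicle and a fucoidan series reaching saturation, all serum-free and imaged at fixed settings. Within each biological replicate, I'll subtract the matching cell-only background and calculate R = median intensity with fucoidan / median intensity with vehicle. Then I'll test the interaction between coating and fucoidan on log intensity.

If bare uptake rises and coated uptake falls, that supports recognition of the albumin. If coated uptake stays flat against that rise, blockade may be hidden. Similar rises give no evidence of recognition.

The enhancement is unexplained and thinly documented, so I can't borrow a correction factor. The legend will name the receptor only after viability and surface receptor checks and a confirming knockdown.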